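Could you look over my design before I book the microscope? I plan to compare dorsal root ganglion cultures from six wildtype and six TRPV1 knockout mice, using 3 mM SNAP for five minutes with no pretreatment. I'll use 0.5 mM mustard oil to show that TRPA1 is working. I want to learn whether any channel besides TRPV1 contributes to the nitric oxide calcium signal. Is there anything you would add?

Yes, split each wildtype preparation and block TRPV1 acutely on some coverslips. As designed, your experiment would suggest that TRPV1 does everything. In unsensitized mouse cultures, knocking it out also wipes out nearly all of TRPA1's slow response to SNAP. Your mustard oil control would pass regardless.

1. Start 1 µM BCTC three minutes before SNAP. Look for cells that begin responding after the first minute, of which you should keep roughly two thirds.

2. Make sure capsaicin does nothing in the presence of BCTC.

3. On other coverslips, combine BCTC with 100 µM AP-18 to block TRPA1 too. That should remove nearly everything left.

4. Use your first preparations to compare untreated, BCTC-treated and knockout cells, noting how many respond and how strongly. Groups using different agonists don't all see this loss, so confirm it in your hands.

If a slow signal persists in BCTC and goes away with AP-18, report that TRPA1 contributes, even if your knockout traces are flat.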